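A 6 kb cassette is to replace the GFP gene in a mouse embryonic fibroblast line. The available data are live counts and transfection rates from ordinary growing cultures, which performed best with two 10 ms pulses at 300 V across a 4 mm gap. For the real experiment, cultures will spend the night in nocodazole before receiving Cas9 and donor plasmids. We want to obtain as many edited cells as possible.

Edited cells must survive, take up DNA and integrate it:

Yield = N × S × T × K.

Here N is starting cells, S is survival, T is the transfected fraction of survivors, and K is the knock-in fraction of those.

The existing data optimize S × T for growing cells only. Overnight arrest makes S collapse at that voltage while raising K only slightly, so yield falls.

Restoring S therefore comes first. Field equals voltage divided by gap, so moving from 300 to 250 V lowers 750 V/cm to 625. After a 15-hour arrest, this should spare roughly four cells in five. Measure S as next-day live pulsed cells divided by live, equally seeded, arrested, unpulsed cells. Maximize S × T across 75%, 85% and 100% of the usual voltage.

Alternatively, target K by skipping arrest and pulsing normally with 70 µg/ml nocodazole in the cuvette. Apparent K may roughly quadruple. Evidence comes from one reporter line and laboratories disagree, so check against matched DMSO and sequence both junctions, because deletions also extinguish GFP.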